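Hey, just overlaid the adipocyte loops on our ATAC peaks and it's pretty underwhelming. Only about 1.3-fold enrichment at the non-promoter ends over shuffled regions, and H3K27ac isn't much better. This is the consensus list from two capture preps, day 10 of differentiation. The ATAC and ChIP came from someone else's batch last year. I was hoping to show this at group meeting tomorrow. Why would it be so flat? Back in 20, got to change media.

My best bet is that the comparison is diluting the signal. Distal fragments are much wider than peaks, and enrichment over matched controls is often only around twofold, so 1.3 doesn't mean the captures failed.

1. Check the overlap and background first. Confirm that genome builds match, exclude bait-to-bait contacts, and use distance-matched fragments, as CHiCAGO's peakEnrichment4Features does. Look at absolute percentages too, because if 60% of controls overlap a peak, enrichment cannot exceed 1.7-fold. If so, use the strongest peaks or signal density.
2. The loop list may be blunting it. A union admits weak calls, while an exact intersection loses many real ones, because sparse counts often shift a call by several fragments. Call both preps jointly in CHiCAGO, then split by score and promoter expression. Enrichment rising with both is reassuring. If you intersected separate calls, also try matching same-bait calls within about 20 kb. That won't improve enrichment for every caller or dataset, so compare both lists, scoring the original fragments.
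3. The batches may differ biologically, since differentiation efficiency varies. Check their time point and look for strong ATAC and H3K27ac at ADIPOQ, FABP4 and PLIN1, then compare with your cells' lipid staining or marker expression. If theirs look poor, substitute public adipocyte peaks.

The quickest discriminator is to run the same overlap with public adipocyte H3K27ac and CTCF peaks. Better H3K27ac enrichment implicates the old batch, while CTCF alone suggests mostly structural contacts. If everything stays flat, inspect capture efficiency and cis fraction.

For tomorrow, show enrichment by expression quartile alongside a PPARG or ADIPOQ browser view, labelled as preliminary with unmatched batches.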